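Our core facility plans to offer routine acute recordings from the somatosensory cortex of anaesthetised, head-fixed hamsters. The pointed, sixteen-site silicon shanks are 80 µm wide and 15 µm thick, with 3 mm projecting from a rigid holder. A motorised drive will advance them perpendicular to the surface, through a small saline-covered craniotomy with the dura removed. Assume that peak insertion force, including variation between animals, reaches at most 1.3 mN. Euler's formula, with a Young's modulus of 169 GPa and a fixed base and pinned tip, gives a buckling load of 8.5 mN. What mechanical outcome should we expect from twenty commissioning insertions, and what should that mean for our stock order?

I first check the arithmetic. The weak-axis second moment is 80 × 15³/12, or 22,500 µm⁴, which gives 8.5 mN for a fixed base and pinned tip, about 6.5 times the peak force. Direct compression is only about 1 MPa over the full section, trivial for silicon.

That margin depends on the tip staying put. If it could slide freely, the buckling load would fall roughly eightfold to 1.04 mN, below the assumed 1.3 mN. So I need to know what holds the tip as the load builds.

In saline the tip is free but essentially unloaded. On contact, the point presses a dimple into the pia, and the force rises only as that dimple deepens around it. A perpendicular approach gives it little reason to skate, and the tough dura is gone. Soft tissue is an imperfect pin, but raising the critical load from 1.04 to 1.3 mN takes a lateral stiffness of only about 0.1 N/m. Taking a tissue modulus of a few kilopascals and a dimple a few hundred micrometres across, I estimate something near 1 N/m, before counting pial tension. That is rough, but comfortably sufficient, so the free-tip case does not describe the loaded probe.

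After puncture, the exposed length shortens and tissue supports the buried portion, so stability improves. Head fixation, anaesthesia and a small craniotomy should limit brain motion to tens of micrometres, which this flexible shank and the tissue can accommodate. Withdrawal puts it in slight tension. What remains is accidental contact with bone or tools, the ordinary hazard of any silicon probe.

I expect all twenty insertions to penetrate after some dimpling, with little risk of buckling or fracture. I would go ahead and place the normal order, with the usual spares for handling and wear and no extra allowance for buckling.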